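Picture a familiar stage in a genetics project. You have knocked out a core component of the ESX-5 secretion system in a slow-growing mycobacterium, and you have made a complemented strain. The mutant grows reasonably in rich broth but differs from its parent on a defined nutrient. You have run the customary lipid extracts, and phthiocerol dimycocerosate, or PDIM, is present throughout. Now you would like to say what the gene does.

What catches a specialist's eye is that the mutant grows at all. These genes are normally essential, but become dispensable when the outer membrane leaks. By demanding a viable knockout, you selected for envelope defects.

You may object that the PDIM is there. But chromatography examines one component of the barrier, and will pass a stock that leaks for any other reason. The evidence for such stocks is limited, and their cause and frequency are unknown, so test yours directly.

Take the exact parent, the mutant and the complemented mutant, ideally with a leaky control that lacks PDIM or expresses the porin MspA. If you permeabilized the mutant deliberately, use an equally permeabilized parent. Grow each to an OD600 of 1.0, dilute tenfold in 0.5% agar at 37°C, and spread 10 ml on a 7H10 plate. Add a disc carrying 200 micrograms of ampicillin and 25 of clavulanic acid, which disables the beta-lactamase. Both work in the periplasm, so sensitivity tells you about getting across the outer membrane. Outside M. marinum, check that this dose separates parent from control.

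When the lawn is continuous, halve the zone diameter, square it and multiply by pi. Do this at least in triplicate. No threshold exists, so weigh differences against your scatter and your control.

Now look hardest at the complemented strain. Suppose it secretes PE_PGRS proteins again, yet remains hypersensitive like the mutant. You repaired the gene and the leak stayed, so the leak probably belongs to the background. You may claim only phenotypes that complementation reverses, within a background that could mask uptake defects.

If only the mutant is hypersensitive, the gene is implicated, which would be surprising. If neither is, the stocks pass this check, but make sure the gene is truly inactive. Finally, follow up close calls with ethidium bromide uptake, because slow growth and peptidoglycan changes also affect zones.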